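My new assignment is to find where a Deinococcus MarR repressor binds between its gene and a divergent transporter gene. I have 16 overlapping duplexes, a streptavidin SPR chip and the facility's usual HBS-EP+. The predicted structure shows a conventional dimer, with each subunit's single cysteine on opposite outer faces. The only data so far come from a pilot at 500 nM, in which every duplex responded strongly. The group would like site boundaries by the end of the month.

Strong responses arise whenever a lot of mass collects on the chip, whether from many dimers or from fewer, heavier assemblies. These cysteines cannot reach each other within a dimer, but they could pair with those on neighboring dimers, and the facility's buffer has no reductant to prevent it. Linked dimers might then give big signals on any duplex. I cannot yet read the pilot as a lack of sequence preference.

My first job is therefore to pre-reduce an aliquot and repeat the pilot with DTT, still at 500 nM. Both the running buffer and the diluent will be 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT. Less protein, more salt or competitor DNA would leave any disulfides intact, so those can wait. A collapse to a few positive duplexes would point to oxidation. I will purify any new protein with 1 mM TCEP, though too little carries through dilution to replace the DTT.

Then I will map at 10, 100 and 1,000 nM, adding an unrelated duplex. I need the top concentration because occupancy is C/(C + KD), and a site with a KD of a few hundred nanomolar is nearly empty at 10 nM.

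For each duplex, Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. I will take reference-subtracted readings near the end of injection and calculate 100 × response/Rmax, treating anything far beyond 100% as possible multimers or multiple sites. Trimming and aligning the positives will give the boundaries.

This explanation rests on a single repressor, with chip-bound multimers only inferred, and some relatives let go of DNA when oxidized. I will compare both states and use mass photometry on reduced, untreated and peroxide-treated aliquots to look for heavy species that reductant removes. If reduction makes no difference, I will turn to charge effects, aggregation and binding to the chip itself.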